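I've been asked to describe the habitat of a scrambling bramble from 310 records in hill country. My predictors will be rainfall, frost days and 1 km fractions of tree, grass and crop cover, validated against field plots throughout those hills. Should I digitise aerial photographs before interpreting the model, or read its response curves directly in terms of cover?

I'm about to give a biological meaning to a derived number, which makes me ask what else moves it. A number that also responds to something incidental can set places apart for the wrong reason.

Consensus land cover does this. Its values blend cover with agreement among classified maps, so a plant growing where they conflict can seem to shun every class. With those layers, I'd map each pixel's largest value and see whether suitable sites coincided with low ones before mentioning avoidance or edges.

But that requires disagreement to be built into the value, and mine are validated fractions. A tree value of 40 estimates 40% tree cover, and a low maximum indicates real mixture. I'll skip the digitising, fit the model and read the curves directly. If suitability peaks at intermediate fractions, I'll report an association with mixed cover.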